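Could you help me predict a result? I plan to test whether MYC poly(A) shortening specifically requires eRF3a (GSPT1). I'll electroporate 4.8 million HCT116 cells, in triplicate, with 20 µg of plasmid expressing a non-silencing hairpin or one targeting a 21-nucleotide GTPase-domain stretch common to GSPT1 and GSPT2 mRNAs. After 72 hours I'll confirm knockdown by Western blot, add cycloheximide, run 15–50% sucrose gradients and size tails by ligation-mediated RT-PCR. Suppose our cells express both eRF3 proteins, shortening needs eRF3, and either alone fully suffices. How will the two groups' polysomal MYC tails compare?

Ligation-mediated RT-PCR reports the tail lengths of polysomal MYC mRNA. Under the stated assumptions, these depend on whether enough eRF3 of either kind remains. Losing eRF3a alone would leave eRF3b to sustain shortening, and the groups would match. However, this hairpin targets a sequence shared by GSPT1 and GSPT2, so it should deplete both proteins and remove that backup. An eRF3a blot would look like a successful specific knockdown while missing the loss of eRF3b.

Silencing of unrelated transcripts could also alter tails, but it would have to hit something governing MYC deadenylation substantially. That is much less likely than silencing GSPT2, which is a perfect match. Untransfected cells and residual eRF3 could dilute the difference, although good knockdown should leave it visible.

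The targeting hairpin should therefore give longer polysomal MYC tails than the control, seen as a smear shifted towards larger products. This would appear even though eRF3a is not specifically required, so it supports only a need for eRF3 in general. Testing specificity requires hairpins unique to each paralogue, blots for both proteins, and ideally rescue of the double knockdown with each hairpin-resistant protein. Here, either single knockdown should leave tails unchanged, and either protein should rescue.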